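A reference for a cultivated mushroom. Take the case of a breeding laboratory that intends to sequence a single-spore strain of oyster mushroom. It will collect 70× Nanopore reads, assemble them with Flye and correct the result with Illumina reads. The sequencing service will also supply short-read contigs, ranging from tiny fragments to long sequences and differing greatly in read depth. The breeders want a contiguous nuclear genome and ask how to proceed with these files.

The customary course is to assemble the long reads and then polish with all the good short reads, and it suits this project.

Short-read contigs call for more thought when an assembler uses them as anchors to detect overlaps between long reads, as DBG2OLC does. In the spider Stegodyphus dumicola, at about 9× PacBio coverage, selecting those anchors by depth and length makes the DBG2OLC assembly longer and more contiguous. Other DBG2OLC projects with shallow, noisy reads should therefore compare filtered and unfiltered inputs.

Flye, however, finds overlaps from the long reads themselves. The service's contigs never enter the calculation, so no selection among them could alter the mushroom assembly. Polishing is equally independent of them, because it relies on individual reads aligned to the draft.

The laboratory should run Flye in the mode matching its Nanopore read quality, trim the Illumina reads, and map all that pass quality control to the draft. It should then polish with a program such as Pilon and proceed to its usual assessment and annotation.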